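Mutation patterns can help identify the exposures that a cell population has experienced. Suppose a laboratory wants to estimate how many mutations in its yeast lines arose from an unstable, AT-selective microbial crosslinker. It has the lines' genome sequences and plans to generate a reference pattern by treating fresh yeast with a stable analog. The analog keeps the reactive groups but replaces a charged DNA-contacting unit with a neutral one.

The estimate depends on whether both agents damage the same sequences. The charged unit may favor AT-rich grooves and also exclude guanine-containing sites. Losing both effects can invert the preference, leaving the natural target almost untouched. A reference made with that analog would miss real mutations and claim unrelated ones, and deeper sequencing would not correct it.

Before generating the reference, prepare matched duplexes with one site apiece, introducing GC pairs singly and doubly at central, reacting and flanking positions. Test both agents under conditions as similar as possible, using producing microbes and an isogenic nonproducer if the natural compound cannot be isolated. Choose exposures that do not saturate either agent's best substrate. On denaturing gels, divide crosslinked intensity by crosslinked plus uncrosslinked intensity, and order the sites for each agent. Map the modified bases by depurination and piperidine cleavage, and check the intact adduct mass.

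Proceed with attribution only when rankings, reaction positions and rejected sites agree. Inversion rests on limited evidence from short duplexes, so also check the sequence contexts of the resulting yeast mutations.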